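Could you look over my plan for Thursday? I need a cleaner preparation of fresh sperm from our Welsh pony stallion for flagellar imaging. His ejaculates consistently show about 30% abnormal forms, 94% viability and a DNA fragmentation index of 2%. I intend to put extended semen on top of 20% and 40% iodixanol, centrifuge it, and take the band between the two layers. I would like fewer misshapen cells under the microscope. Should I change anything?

Your plan suits this pony. A 20%/40% interface disappoints when semen carries many dead or DNA-fragmented sperm, because they settle there alongside the good ones, and separating them takes a 30% layer. With 94% viability and 2% fragmentation, you have hardly any such cells to remove.

Run your two layers at 1,000 × g for 20 minutes at room temperature. Discard the material above the 20% layer, where many malformed sperm remain, and aspirate the interface. Then score morphology against the starting sample to see how much you gained.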